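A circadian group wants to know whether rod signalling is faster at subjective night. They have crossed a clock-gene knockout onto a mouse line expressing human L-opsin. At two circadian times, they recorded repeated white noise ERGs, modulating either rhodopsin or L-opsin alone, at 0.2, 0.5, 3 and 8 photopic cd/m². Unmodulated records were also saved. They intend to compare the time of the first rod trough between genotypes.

Write the ERG's linear part as v = h ∗ s, the convolution of impulse response h with pigment excitation s. For white noise, cross-correlating s with v returns a scaled h, smoothed by the stimulus bandwidth, with its sign intact. Isolating rhodopsin therefore fixes the input pigment but does not guarantee a rod-shaped output.

Around 2.5 to 10 cd/m², L-opsin mice can give h(rhodopsin) ≈ −k × h(L-opsin), with k slightly below one. The cone peak near 40 ms then appears as a trough. Mistaken for the rod trough near 32 ms, it suggests slowing where the waveform has actually changed type.

It follows that shape must be tested before timing. For each genotype, time and luminance, confirm that the trace repeats and exceeds the unmodulated noise. Correlate it with the dimmest rod response and with −h(L-opsin), keeping the sign, since squaring hides inversion. Compare latencies only where both groups are rod-shaped, and display inverted traces unaltered in their own panel.

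Evidence across laboratories is mixed, so establish whether and where each genotype reverses.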